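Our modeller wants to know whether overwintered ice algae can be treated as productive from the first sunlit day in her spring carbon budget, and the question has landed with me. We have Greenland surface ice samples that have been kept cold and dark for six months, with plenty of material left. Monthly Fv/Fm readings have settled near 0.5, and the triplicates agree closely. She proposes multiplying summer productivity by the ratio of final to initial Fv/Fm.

Her multiplier assumes that Fv/Fm falls in step with photosynthesis. It need not, since it describes only how efficient the remaining fluorescent photosystem II could be. Cells can keep a field-like ratio after measurable electron flow has stopped, so we could be assigning most of summer's productivity to an inactive population. Close triplicates do not help, because all three would mislead in the same way.

Before sending her anything, I need rapid light curves.

1. I give every aliquot the same dark period, at least five minutes, and take Fv/Fm = (Fm − Fo)/Fm.
2. I expose that aliquot to nine rising irradiances for 20 seconds each. The top must saturate fresh material, which for heavily pigmented ice algae means roughly 3,500 µmol photons m⁻² s⁻¹.
3. For each irradiance E, I work out the yield in the light, Y = (Fm′ − F)/Fm′, and relative electron transport, rETR = 0.5 × Y × E. The 0.5 assumes an even split of light between the photosystems.
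4. Where there is a response, I fit rETR = E/(aE² + bE + c) and compare rETRmax = 1/(b + 2√(ac)) with any curves from collection. Where there is none, I run a filtered blank and active algae before recording it as undetectable.
5. I count pigmented and unpigmented cells, noting collapse and chytrids. This is only a cross-check, as coloured cells can lack transport too.

Only measurable transport would let me tell her the algae are active, and even then rETR is not a carbon fixation rate. If transport is absent, I will restore favourable conditions and repeat the curves for a week or more, since delayed recovery and death imply different budgets. Little is known about how commonly the two measures part company, so our own bottles must settle it.

For today, she gets no multiplier. I can tell her that variable fluorescence remains and activity is unconfirmed.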